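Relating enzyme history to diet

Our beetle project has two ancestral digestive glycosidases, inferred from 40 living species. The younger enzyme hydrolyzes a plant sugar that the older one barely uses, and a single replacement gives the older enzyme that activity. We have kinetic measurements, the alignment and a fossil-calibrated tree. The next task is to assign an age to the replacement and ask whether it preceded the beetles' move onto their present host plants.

1. Expand the alignment before dating anything. Add all usable homologs, including transcriptome sequences, early offshoots within each lineage and close outgroups. With few species, several recent gains can resemble one old mutation, which could reverse the apparent order of mutation and host change.
2. Rebuild the tree and both ancestors, because their list of differences may change even if their activities do not.
3. Count each candidate's origins and check posterior probabilities at both nodes. Absence from early offshoots, with presence in separate nested clades, suggests later gains.
4. Rerun on progressively larger subsets to check stability, since the limited evidence establishes no safe sample size.
5. Look for intermediate residues where codons require multiple changes. Such distance is only a warning.
6. Assay revised candidates singly and together in the new older ancestor, then confirm the best in another reconstruction. The original cause may be a weaker replacement.
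7. Compare dates with the host change only when placement and effect both hold. Otherwise, record the replacement as sufficient and its age as provisional.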